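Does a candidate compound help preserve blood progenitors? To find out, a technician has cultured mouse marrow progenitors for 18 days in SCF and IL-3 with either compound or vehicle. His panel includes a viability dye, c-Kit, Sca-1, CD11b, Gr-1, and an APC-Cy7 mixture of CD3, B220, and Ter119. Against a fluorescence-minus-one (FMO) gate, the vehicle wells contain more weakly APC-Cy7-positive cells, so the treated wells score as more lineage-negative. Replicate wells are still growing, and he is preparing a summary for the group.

**1. What else could explain the apparent benefit?**

The compound might simply reduce mast cell numbers. By day 18, mast cells can make up a substantial part of such a culture, and they pick up antibodies regardless of specificity, even with Fc receptors blocked. The resulting weak signal is absent from an FMO because the responsible antibodies were never added. Each group loses lineage-negative cells in proportion to its mast cell content and the share of those cells that cross the gate. Unequal mast cell content can thus create a treatment difference in apparent lymphoid or erythroid cells.

**2. What should he do with the remaining wells?**

First, he should give FcεRIα its own channel and retain CD11b and Gr-1 to identify myeloid cells.

Second, he should titrate heparin, selecting the smallest amount that lowers isotype background to about the FMO level while preserving genuine staining in fresh marrow.

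Third, for compound and vehicle separately, he should prepare a full stain, a lineage FMO, and an otherwise complete stain in which isotype controls replace the lineage antibodies. Each control must match in isotype, fluorochrome, and concentration. All three are preincubated with heparin and Fc block, and an additional isotype tube is left without heparin.

Fourth, and most importantly, he should set each group's cutoff above the faint population in its identically treated isotype tube. This applies even if heparin is unavailable. The 99.5th percentile is a reasonable starting point.

**3. What must he establish before crediting the compound?**

Subtracting the FMO tube's percentage above the FMO cutoff from the isotype tube's percentage above that same cutoff estimates the false signal. If these cells are not mostly FcεRIα-positive, or heparin does not reduce them, he should look into dead cells, excess antibody, and compensation.

Neither the titration nor the percentile is validated, and the supporting evidence is qualitative. He must therefore see fresh marrow positives exceed his cutoff, and test any other dim channel against its own isotype. He should then report lineage-negative cells split by FcεRIα. Progenitors lie in the FcεRIα-negative portion, whereas c-Kit and Sca-1 alone could count mast cells among them.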